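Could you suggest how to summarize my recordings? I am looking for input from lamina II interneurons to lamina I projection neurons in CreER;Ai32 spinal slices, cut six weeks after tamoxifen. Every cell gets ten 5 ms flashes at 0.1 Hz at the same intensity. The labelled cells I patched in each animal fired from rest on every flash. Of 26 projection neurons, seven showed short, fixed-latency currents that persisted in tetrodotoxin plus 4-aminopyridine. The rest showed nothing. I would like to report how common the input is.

Go ahead and report the proportion. Silent targets are misleading when the light fails to fire the presynaptic population, as can happen soon after tamoxifen or when flashes come faster than the cells can follow. Your labelled cells spiked on every flash, in the same animals and with the stimulus used for mapping, so that concern does not apply.

Count the seven responders as receiving direct input, since both their timing and their persistence in the drugs support it. Count the other nineteen as having no detected input. This gives 7/26, or about 27%.

Give a confidence interval, allowing for the fact that cells from one mouse are not independent, and show the counts for each animal. For each responder, report the mean amplitude, the latency, the standard deviation of the latency and the number of failures in ten sweeps.

In the methods, state the induction schedule, light intensity and pulse protocol. Describe the result as connectivity detected in slices, as you would for any such experiment. You can write it up with the recordings you have.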